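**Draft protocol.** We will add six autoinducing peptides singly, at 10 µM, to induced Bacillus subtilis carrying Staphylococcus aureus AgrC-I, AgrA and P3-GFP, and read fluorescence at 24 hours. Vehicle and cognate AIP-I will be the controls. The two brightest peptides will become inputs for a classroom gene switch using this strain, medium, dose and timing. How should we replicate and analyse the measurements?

**Comments.** This receptor is working outside its own species, where responses can differ from those at home. AIP-III, for example, inhibits AgrC-I natively but activates it in Bacillus, for unknown reasons. That misleads only when a result is carried from one host to the other. Your switch will use the very cells and conditions being measured, so a peptide that brightens them is a working input. Ordinary single additions answer the question.

1. Grow three independent cultures on separate days, with triplicate wells per treatment.
2. Randomise positions, and include medium blanks and both controls on each plate.
3. Calculate blank-corrected fluorescence per OD600, and average the wells within each culture.
4. Report fold change over vehicle with its spread across cultures, and take the top two peptides.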